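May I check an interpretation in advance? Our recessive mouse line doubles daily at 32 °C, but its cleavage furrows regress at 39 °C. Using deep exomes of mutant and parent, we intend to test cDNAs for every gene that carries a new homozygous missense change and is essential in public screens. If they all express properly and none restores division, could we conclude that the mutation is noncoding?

That argument works by elimination, but some candidates will have been eliminated by definition. Wherever admission depends on a trait of the commonest positives, failure to qualify is easily confused with absence. Electrophysiologists risk this when they demand large proton currents that reverse at the ideal voltage. Small, fragile cells have real currents that would probably often fail both demands.

Your two demands are a missense allele and an essential gene, and both assume that heat damages a protein the cell always needs. Negative rescues would speak only to that group, so calling the mutation noncoding would dismiss coding variants you never tried.

Mouse cells can be temperature-sensitive through complete absence of a protein that is required only at high temperature. How commonly is unknown. Such a gene can look dispensable in public screens, since those are usually run at 37 °C, and that must not count against it.

Add back homozygous or hemizygous stops, frameshifts and canonical splice variants, along with in-frame indels and damaging missense changes regardless of essentiality. To keep the panel manageable, start with genes involved in the contractile ring, midbody and neighbouring processes. If wild-type cDNA rescues and mutant cDNA doesn't, check for the protein at 32 °C. Then knock the gene out in the parent at 32 °C, and test whether furrows regress at 39 °C and hold once it is re-expressed.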